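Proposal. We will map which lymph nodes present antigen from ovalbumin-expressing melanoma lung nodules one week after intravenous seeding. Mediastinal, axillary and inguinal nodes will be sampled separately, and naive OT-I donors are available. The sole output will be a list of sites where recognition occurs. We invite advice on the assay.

Review. Using an early response as a reporter can mislead if it is taken as proof of later function. In this model, small established nodules can activate CD8 cells that largely fail to produce IFNγ, without nodal invasion or progressive growth. Good function after day 1 transfer is probably an injection artifact.

That failure may well occur here, but it cannot alter a list of recognition sites. A cell that never becomes an effector has still seen antigen.

Use the standard assay: transfer naive cells on day 7 and stain CD69 at 24 hours. Experience varies between labs, so check recognition in each node against the usual unchallenged recipients. No cytokine arm is needed.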